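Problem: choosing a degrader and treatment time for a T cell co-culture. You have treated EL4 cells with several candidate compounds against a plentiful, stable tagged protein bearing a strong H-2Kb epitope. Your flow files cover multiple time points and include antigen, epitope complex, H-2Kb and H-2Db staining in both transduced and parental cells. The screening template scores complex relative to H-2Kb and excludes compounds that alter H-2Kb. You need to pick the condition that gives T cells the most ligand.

Total surface H-2Kb depends on the supply of peptides that bind it, so it can be part of the response to a good degrader. Rapidly emptying a large antigen pool may add complexes instead of merely replacing their peptides. The template could exclude your best compound, and its ratio penalizes each candidate by that candidate's own H-2Kb increase.

To fix the ranking, restore the excluded compounds and subtract stained parental fluorescence from each complex signal. Rank these corrected signals without dividing by H-2Kb. Calculate the degrader-dependent percentage as 100 × (1 − vehicle/treated), and tabulate totals separately.

Next, replace the exclusion rule. Keep compounds that raise H-2Kb only in transduced cells while sparing H-2Db. Flag parental responses as antigen-independent. When both allotypes increase only in transduced cells, investigate additional epitopes or consequences of target loss. Confirm that your finalists leave untagged antigen and its presentation unchanged.

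Time the co-culture to the measured peak, which may come near two hours and fade overnight. Do not require a rise in total H-2Kb either, since it has been demonstrated in only one macrophage line.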